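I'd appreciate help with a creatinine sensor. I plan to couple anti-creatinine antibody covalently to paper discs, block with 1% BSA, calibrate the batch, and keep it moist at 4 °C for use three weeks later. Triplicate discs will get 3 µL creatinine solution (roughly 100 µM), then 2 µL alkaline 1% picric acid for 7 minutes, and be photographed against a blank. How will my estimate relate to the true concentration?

The creatinine can be followed from pipette to photograph. A 3 µL drop at 100 µM delivers 300 pmol to the disc. Some may bind to antibody, but a typical coating of a few micrograms offers only tens of picomoles of sites, so most remains free in the pore liquid. No wash is described, and creatinine neither evaporates nor degrades appreciably in these few minutes. Bound and free creatinine are therefore both still present when the picrate arrives. The alkali should loosen antibody binding, and the orange colour forms by the Jaffe reaction between creatinine and picrate, which needs no antibody.

The obvious concern is that three weeks of moist storage could denature the antibody or detach it from the paper, making the old calibration too optimistic. For that to cause under-reading, uncaptured creatinine would need a way off the disc, and here it has none. Even complete loss of binding would leave the same 300 pmol available to react. Covalently coupled antibody is also usually fairly stable for weeks at 4 °C. Any colour from the antibody and BSA appears in a blank from the same stored batch and is subtracted.

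The remaining concern is water carried by the moist disc. With only 5 µL added, a disc much wetter than those used for calibration could dilute the reagent, slow colour development or spill liquid over its edge. Draining the discs in the same way on both occasions and developing them on a nonabsorbent surface should keep this effect small.

The estimate should therefore be close to the true concentration, about 100 µM within ordinary photographic scatter, with no systematic under-reading from antibody ageing. This assumes the same picrate preparation, timing, temperature and lighting as at calibration. Agreement would not show that the antibody had survived, because this procedure measures total deposited creatinine whether or not it is captured.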